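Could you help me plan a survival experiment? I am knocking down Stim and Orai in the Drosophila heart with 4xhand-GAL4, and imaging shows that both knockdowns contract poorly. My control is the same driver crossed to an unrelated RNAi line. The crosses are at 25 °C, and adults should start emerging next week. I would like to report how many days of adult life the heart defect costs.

Most people would put intact flies into vials and compare median lifespans. Here that could overstate the cardiac cost about 2.5-fold. Knocking down either gene with 4xhand-GAL4 also blisters and tears the wings, probably because hand is expressed in the wing hearts, which pump hemolymph through them. Damaged wings may trap flies in food or on vial walls. Your control has normal wings, so it cannot correct for this.

Take the wings off all the flies in your main comparison, as follows.

1. Collect adults on the day they eclose and count age from then, since knockdowns may emerge a day late.
2. Separate the sexes and record wing damage by genotype. Do not pick out normal-winged flies, which may have weaker knockdown.
3. That same day, cut both wings near the hinge with fine spring scissors under brief CO₂, sparing the thorax, legs and halteres. Include controls and undamaged flies, and match anesthesia and handling.
4. After recovery, house up to ten per vial at 25 °C. Every three days, score deaths, note stuck flies and transfer to fresh food.
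5. Run at least three independent cohorts of about 30 per genotype, or more if they vary widely.
6. From each cohort's Kaplan–Meier curves, subtract the wingless knockdown median from the wingless control median. Report this deficit.
7. Keep winged groups alongside. Their deficit minus the wingless deficit estimates the wing contribution.
8. Repeat with tinC-GAL4, which spares the wings and should roughly match the wingless result. If the driver with the milder contractility defect kills sooner, suspect a noncardiac cause.

The size of the inflation rests on limited evidence from males, so measure your own in step 7. Wing heart failure and trapping remain likely but unproven explanations, and clipping does not exclude effects in other tissues expressing the driver.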